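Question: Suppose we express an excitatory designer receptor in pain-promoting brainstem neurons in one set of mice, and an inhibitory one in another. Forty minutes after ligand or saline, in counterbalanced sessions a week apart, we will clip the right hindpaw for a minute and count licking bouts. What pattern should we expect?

Best answer: You are driving a system in both directions while watching just one of its outputs. If outputs have to take turns, the one you watch can dwindle under weak drive and be squeezed out under strong drive, so opposite treatments look alike.

Silencing should reduce licking, because the mice respond less altogether. Activation may reduce it too, probably because the mice are occupied with shaking the paw, although that reversal rests on little evidence. Your counts could then suggest that both treatments relieve pain.

To separate them, make shaking time a main outcome beside licking, and score for another five minutes after removing the clip. Log the start and end of each episode. Silenced mice should show little of either behavior while still moving normally. Activated mice should shake more during the pinch and keep licking for minutes afterward, whereas after saline they should settle quickly.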